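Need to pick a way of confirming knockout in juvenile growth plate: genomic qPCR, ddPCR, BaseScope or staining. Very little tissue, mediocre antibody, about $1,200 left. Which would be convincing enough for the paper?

I would use ddPCR on microdissected growth plate. It gives a defensible deletion percentage from very little DNA, and should cost several hundred dollars if you have access to a core.

Put one assay inside the floxed region and duplex it with a two-copy reference. Excised DNA can persist as circles that this assay counts as undeleted, so if deletion looks incomplete, check with a calibrated assay across the recombined junction. Run four or five knockouts and as many Cre-negative littermates, aiming for 10 to 20 ng per well, although a few nanograms will reveal a large loss. Use unfixed cartilage, digest it overnight with proteinase K, and elute in a small volume. Trim away perichondrium, bone and marrow carefully, since unrecombined cells will make deletion look worse than it is.

Spend some of the remainder on RT-qPCR for the deleted exon or staining for an established downstream target. Together, those should satisfy most reviewers. Include your mediocre antibody only if its signal clearly disappears in knockouts stained alongside controls.

BaseScope is better if your claim depends on which zone lost expression, but a custom probe plus reagents could exceed your budget, and decalcified cartilage often takes optimization. If you can share a kit, target the deleted exon and decalcify in EDTA. Genomic qPCR is the fallback without ddPCR access, and is adequate when deletion is extensive.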